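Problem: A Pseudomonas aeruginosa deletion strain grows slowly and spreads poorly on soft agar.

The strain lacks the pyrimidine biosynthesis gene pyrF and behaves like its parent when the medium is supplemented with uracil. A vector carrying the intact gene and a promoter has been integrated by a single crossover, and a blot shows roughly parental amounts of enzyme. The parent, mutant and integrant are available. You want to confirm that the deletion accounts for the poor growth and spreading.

Assessment: The integrant is suitable for a standard complementation test.

Integrants are unreliable for this purpose in P. aeruginosa parB mutants. There, segregation and motility can stay defective despite apparently normal ParA and ParB, probably because the partners are sensitive to balance or timing, and causation is best tested by restoring the original locus. Here the missing product is a metabolic enzyme, and uracil bypasses the defects. The cells simply need enough pyrimidine, which an added working gene can provide.

Procedure:

1. Check the integration junctions by PCR and sequence the added gene. Prepare a mutant carrying a comparable vector without functional pyrF as a control.

2. Grow the parent, mutant, vector control and integrant with uracil to the same growth phase. Maintain selection for integrated vectors, because a single crossover can reverse.

3. Wash the cells twice in unsupplemented minimal medium so that carried-over uracil does not imitate rescue.

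4. Inoculate defined medium with and without uracil at equal starting densities. Record growth curves from at least three independent cultures of each strain.

5. Test swimming and swarming separately, again with and without uracil. Use plates poured and dried together, and include the parent in every run. Recovery of growth should not be taken as a measurement of either behavior.

6. Compare the integrant with both the parent and the vector control under each condition.

Interpretation: If the integrant grows and spreads like the parent without uracil while the control does not, attribute the defects to loss of pyrF. Poor spreading is then most simply explained by starvation for pyrimidines. There is no need to select a second crossover before reporting this. If rescue is incomplete, make the usual checks for vector loss, inadequate expression in the test medium, effects on adjacent genes and a second mutation.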